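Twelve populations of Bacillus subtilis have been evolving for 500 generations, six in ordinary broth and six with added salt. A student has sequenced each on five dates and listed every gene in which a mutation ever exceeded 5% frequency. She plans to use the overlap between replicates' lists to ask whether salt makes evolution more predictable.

**1. What could mislead her?**
Mutations detected on only one date can add unshared genes, lowering Jaccard similarity (intersection divided by union). Whichever broth has more looks less predictable.

**2. Would her cutoff, plus subtracting chance overlap, protect her?**
No. Brief spikes pass the cutoff, and chance overlap is tiny.

**3. What should she do?**
She should compare treatments using all mutations, then rebuild the lists from mutations individually detected at least twice within a population, and report both. If the gap fades and the less similar treatment loses more genes, transients probably caused it.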